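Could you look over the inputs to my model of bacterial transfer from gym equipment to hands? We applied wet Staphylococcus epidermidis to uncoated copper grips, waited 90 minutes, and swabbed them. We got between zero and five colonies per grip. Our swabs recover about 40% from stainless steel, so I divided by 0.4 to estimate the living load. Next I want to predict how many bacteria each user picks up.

A swab colony comes from a cell that has survived the metal, the rubbing and the elution. Cells from steel mostly tolerate that handling. Copper-injured cells apparently often do not, although they can grow if pressed directly onto gel. Contact counts on copper can therefore be 100–1,000 times higher, and your 40% correction could leave the load far too low.

Measure the gap before modelling anything.

1. Inoculate copper and steel grips alike and wait the same 90 minutes.
2. Sample separate, equal areas by swab and by hydrated Petrifilm, with matched medium and incubation. Plate all the eluate.
3. For each metal, find G = mean log10(contact count) − mean log10(swab count). G(copper) − G(steel) estimates the part due to copper.
4. Where swabs are blank, use the detection limit and call G a lower bound.

Then run the model twice, once with each method's counts. Nobody yet knows which better represents what a hand picks up, so present both predictions. Fingertip prints from the grips would let you begin checking that yourself.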